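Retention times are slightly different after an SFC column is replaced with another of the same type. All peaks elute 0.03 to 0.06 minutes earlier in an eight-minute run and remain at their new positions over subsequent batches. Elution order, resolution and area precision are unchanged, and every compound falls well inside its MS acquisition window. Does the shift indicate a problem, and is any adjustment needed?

No, the shift doesn't indicate a problem, and the method needs no adjustment. Two to four seconds is ordinary variation between columns of the same type, reflecting small differences in packing and surface chemistry, or the ageing of the old column. A single step that then holds steady, with unchanged resolution and precision, is what a successful replacement looks like.

Record the column change and new retention times in the log. If the processing method uses stored retention times for identification, you can update them from a standard run on the new column, then carry on as usual.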